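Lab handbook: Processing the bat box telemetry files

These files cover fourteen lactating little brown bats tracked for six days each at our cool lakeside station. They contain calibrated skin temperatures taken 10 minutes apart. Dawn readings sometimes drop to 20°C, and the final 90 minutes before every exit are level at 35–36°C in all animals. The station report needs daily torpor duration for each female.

1. Confirm that skin is warm before exits. Bats that leave while reading cold give a low anchor that conceals torpor, and they need an alternative such as a verified warm 80th percentile. Our animals all level off at 35–36°C, so that problem is absent.
2. Use each female's pre-emergence temperature as usual, because it represents her warm state. Subtract 3°C for the cutoff, and report this margin because it is a judgment.
3. Add up each day's minutes in runs of at least two readings below the cutoff. Requiring two keeps isolated dips out.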